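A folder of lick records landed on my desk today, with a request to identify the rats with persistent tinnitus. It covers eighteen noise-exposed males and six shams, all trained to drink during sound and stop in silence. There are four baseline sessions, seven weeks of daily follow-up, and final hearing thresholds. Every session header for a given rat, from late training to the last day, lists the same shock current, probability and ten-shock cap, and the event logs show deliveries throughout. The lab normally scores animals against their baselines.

Before trusting a baseline, I need to know that the later sessions posed the same task. The comparison fails when rats are trained with shock and then followed without it. Suppression weakens, and even unexposed animals climb past their old limit. Here the headers and event logs show the same punishment before and after exposure. That source of false positives is absent, so I will use the lab's normal scoring.

First, I will remove lick-free runs that begin with a sound trial. A rat that has wandered away from the spout tells me nothing about what it hears.

Second, I will sort the remaining silent trials by the frequency band played just before them. For each rat, session and band, the score is the number of silent licks divided by the number of silent trials.

Third, I will confirm that the four baseline sessions are stable and use their upper limit as the cutoff. I expect something near one lick per trial.

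Fourth, I will plot all seven weeks and mark a rat as persistent if at least one band is consistently over the cutoff in weeks five, six and seven. An early rise alone will not qualify, since most exposed animals show one.

Fifth, I will run the ordinary checks. Shams should remain within the cutoff, and licking during sound should be unchanged, which argues against a shift in thirst or activity. Positive and negative rats should have similar hearing thresholds, or hearing loss could explain the split.

Finally, I will send a table listing each rat, its classification and the bands involved. I will call the outcome tinnitus-like behavior and note that a return to baseline could include some relearning. These records need no extinction correction or replacement cutoff, so I can start on the exclusions this afternoon.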